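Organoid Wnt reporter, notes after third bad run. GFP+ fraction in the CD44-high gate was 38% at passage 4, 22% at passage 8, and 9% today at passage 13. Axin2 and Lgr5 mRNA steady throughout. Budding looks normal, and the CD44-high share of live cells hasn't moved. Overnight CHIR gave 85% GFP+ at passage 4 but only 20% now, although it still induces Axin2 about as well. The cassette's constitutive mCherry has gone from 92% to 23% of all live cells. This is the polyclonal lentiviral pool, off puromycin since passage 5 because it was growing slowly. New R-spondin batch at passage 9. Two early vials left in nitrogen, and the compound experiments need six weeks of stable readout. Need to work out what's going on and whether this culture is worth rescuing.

My best bet is cassette silencing, or overgrowth by untransduced cells, since stopping puromycin. mCherry fell with GFP, and the CHIR response still matches the mCherry+ fraction. Steady Axin2 and Lgr5 clear the R-spondin. I'll restart rather than rescue.

1. Thaw one vial, restore puromycin after recovery, and bank plenty early.
2. Compare vector copy number by qPCR in today's mCherry+ and negative cells. Retained copies mean silencing, while absent copies mean overgrowth.
3. Cover the six weeks with staggered thaws, each used for about three passages, removing puromycin only during assays.
4. Score GFP within mCherry+ cells, with a CHIR control every run.

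If the thaw fails, I'll sort mCherry+ cells into Y-27632 and reselect before touching the last vial. Drift under selection would justify screening clones or a safe-harbor knock-in.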